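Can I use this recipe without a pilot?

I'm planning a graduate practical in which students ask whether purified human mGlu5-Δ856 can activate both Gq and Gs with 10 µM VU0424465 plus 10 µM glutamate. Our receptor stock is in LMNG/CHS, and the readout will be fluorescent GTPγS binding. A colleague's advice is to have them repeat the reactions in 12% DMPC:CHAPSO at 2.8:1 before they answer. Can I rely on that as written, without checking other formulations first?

Yes. Your construct and ligands are exactly the ones for which this fix is established, so you can skip the formulation screen.

Left in LMNG/CHS, the receptor couples to Gs when it has only VU0424465. Supply glutamate as well and the Gs signal disappears while the Gq signal grows. Students who stopped there would conclude that the pair shuts Gs out, and every bench would agree because every bench used the same detergent. Your colleague's mixture forms lipid bicelles, in which the pair does activate Gs.

Give each group portions of one receptor stock for both environments. Have them combine 20 nM receptor with 100 nM each of heterotrimer and BODIPY-FL GTPγS, then follow fluorescence at 15 °C for 10 minutes. The normal layout includes ligand-free and single-ligand wells, plus bicelles without receptor.

In the answer key, accept "the pair can activate both G proteins in bicelles," but not "the pair is unbiased," since it may still favor Gq. Order the DMPC and CHAPSO, and put the recipe in the handout unchanged.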